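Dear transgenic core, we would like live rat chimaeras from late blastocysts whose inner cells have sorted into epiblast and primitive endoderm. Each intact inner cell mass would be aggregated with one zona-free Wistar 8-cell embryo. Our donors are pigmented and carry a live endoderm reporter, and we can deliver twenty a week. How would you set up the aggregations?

Thank you. Your donor tissue has an epithelium on just one side, and relies on the host to enclose it. Such a layer can resist being covered, probably because another polarised sheet cannot spread across it, although unspecialised cells touching it from the start can surround it.

In mice, outward-facing endoderm persists in place of trophectoderm, producing blastocysts that implant but don't reach term. We can only suspect this in rats, but it could waste many of your donors while the cultures looked healthy.

We propose following the mouse rule: endoderm against the blastomeres, epiblast away. We would turn each mass under fluorescence, attach it with phytohaemagglutinin and recheck it in the well. Before any transfers, we would culture a few pairs in each orientation and stain for CDX2. If the rule carries over, endoderm-first pairs should have continuous trophectoderm with no reporter at the surface.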